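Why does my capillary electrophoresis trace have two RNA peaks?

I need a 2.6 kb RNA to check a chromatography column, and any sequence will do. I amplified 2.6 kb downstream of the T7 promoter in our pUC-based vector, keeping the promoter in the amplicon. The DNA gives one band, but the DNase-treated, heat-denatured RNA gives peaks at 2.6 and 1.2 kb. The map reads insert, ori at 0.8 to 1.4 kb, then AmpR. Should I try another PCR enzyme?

Best answer: Change the region you amplify. Your short RNA appears to end inside the pUC origin, which can act as an unannotated T7 terminator and stop roughly half the polymerases. Another PCR enzyme would copy the same stop. Amplify 2.6 kb of origin-free DNA, such as a long cDNA, with the T7 promoter on your forward primer, and make sure that is the amplicon's only T7 promoter. New DNA can have its own stops, so check a small, DNase-treated reaction under denaturing conditions before scaling up.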